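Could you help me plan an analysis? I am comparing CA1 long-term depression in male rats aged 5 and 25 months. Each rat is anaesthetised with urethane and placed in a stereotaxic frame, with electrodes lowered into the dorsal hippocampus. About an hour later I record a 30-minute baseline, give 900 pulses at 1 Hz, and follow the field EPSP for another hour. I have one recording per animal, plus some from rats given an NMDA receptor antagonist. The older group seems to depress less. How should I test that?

Most people would first normalise each recording to its baseline and compare the two age groups, and that is the right approach here.

There is a reason to hesitate when this experiment is done in acute slices. After cutting, LTD at 1 Hz can take hours to become fully expressible, and aged tissue lags behind adult tissue. Groups rested equally can then differ early in the day and converge later, so slice comparisons of capacity call for trains about 5–7 hours after dissection and a check that both ages have plateaued. Your electrodes are in the intact animal. Nothing has been sliced or incubated, so that delay does not apply, and extra hours of anaesthesia would only put your older rats under more strain.

Go ahead as follows.

1. Apply the same baseline stability criterion to every recording, preferably without knowing the animal's age.
2. Check your records for comparable body temperature, anaesthetic depth and electrode placement. Confirm that test pulses evoked a similar fraction of each animal's maximum response.
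3. Average the field EPSP slope over the baseline and over one fixed interval, such as 30–40 minutes after the train.
4. Compute percentage LTD for each rat as 100 × (1 − post-train slope / baseline slope).
5. Check that the younger group shows lasting depression, since 1 Hz trains do not always produce it in intact adults.
6. Compare the ages with Welch's t test, counting each rat once. Show the individual values and the mean difference with its 95% confidence interval.
7. Analyse the antagonist recordings separately to establish whether the depression requires NMDA receptors.

If the interval supports a difference, report that this protocol induces less LTD in aged rats under urethane. Your present schedule is suitable for that conclusion.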